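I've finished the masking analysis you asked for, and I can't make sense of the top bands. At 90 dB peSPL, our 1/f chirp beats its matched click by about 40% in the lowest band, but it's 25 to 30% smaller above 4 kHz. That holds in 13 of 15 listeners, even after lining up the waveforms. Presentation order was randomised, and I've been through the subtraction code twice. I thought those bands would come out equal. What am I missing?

Your result is probably real, and my best bet is upward spread of excitation. At 90 dB peSPL, low frequencies also drive the cochlear base. A click delivers that drive together with the high frequencies, whereas a chirp staggers them, so basal neurons fire out of step and may be partly adapted when the high frequencies arrive. Your 1/f spectrum strengthens the low-frequency drive, enlarging the loss. Aligning waveforms can't undo that smearing within a band. The lowest band still gains because its travelling wave delays are large.

First check that the two acoustic spectra agree above 4 kHz, since matching peak levels doesn't guarantee that. The mechanism isn't proven, so retest a few listeners at about 60 dB peSPL, lowering the masker too, where the deficit should shrink. Alternatively, stay at 90 and remove the chirp's low frequencies without rescaling, which should restore the top bands.

If you need high levels, try a white spectrum, which should keep the percentage gain in the lowest band with much less basal loss, or a shorter, level-specific chirp.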